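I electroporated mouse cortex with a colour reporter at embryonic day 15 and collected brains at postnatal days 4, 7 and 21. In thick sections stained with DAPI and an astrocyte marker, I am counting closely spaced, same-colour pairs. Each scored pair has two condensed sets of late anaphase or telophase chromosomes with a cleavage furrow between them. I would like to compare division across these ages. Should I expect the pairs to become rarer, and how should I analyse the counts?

Yes, expect them to fall to almost none by day 21, and read them as evidence of division.

Close astrocyte pairs can mislead when they are scored only by shared colour and distance. Sisters disperse less in maturing cortex and can apparently remain neighbours long after their birth. Your pairs, however, have condensed chromosomes and a cleavage furrow. They were dividing at fixation, and they would have left your category on completing mitosis, whether or not the daughters moved apart. An ordinary mitotic count is appropriate.

1. Sample the same cortical area in every animal, using systematically spaced fields across its full depth. Division may be unevenly distributed between layers.
2. Code the images to conceal age as far as possible, and inspect each candidate through the stack. Apply the same chromosome and furrow criteria throughout.
3. Count all reporter-positive astrocytes in those volumes, treating each dividing figure as one cell.
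4. For each mouse, calculate 100 × late mitotic figures / labelled astrocytes scored. These stages are brief, so you will need many cells even at the youngest age.
5. Compare ages with the mouse as the replicate. Show the raw counts and confidence intervals, using a binomial model that allows for variation between animals. Where you find no figures, give an upper confidence limit, since rare divisions may have been missed.
6. Report the result as a late mitotic index. Converting it into divisions per day would also require the duration of these stages.

Keep fixation prompt and consistent across the series, so that mitotic figures are equally well preserved. A declining index will then support the usual conclusion that astrocyte division subsides as the cortex matures. You do not need to measure sister migration to make that claim.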